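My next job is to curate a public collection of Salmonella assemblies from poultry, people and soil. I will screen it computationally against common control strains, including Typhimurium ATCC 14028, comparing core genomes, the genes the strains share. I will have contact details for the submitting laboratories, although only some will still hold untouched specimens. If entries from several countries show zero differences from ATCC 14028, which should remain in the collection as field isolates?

A filter that deletes every match is tempting, but it risks removing real records. Isolates of this lineage with no known laboratory link often match stocks exactly, on several continents. Survival of its descendants outside laboratories is the likely reason, though that would not vouch for any single entry.

I will ask submitters whether any laboratory involved held the strain and handled it concurrently, and what exposures were recorded. Next I will remove contaminating DNA and compare genes of 300 base pairs or more with the reference. Engineered transposons would indicate laboratory origin, through contamination or infection. New natural plasmids or prophages would favour time outside, although they occasionally arise in stocks. I expect most entries to show neither.

Where untouched specimens survive, I will request culture in a laboratory without the strain, since rerunning sequences cannot reveal an earlier bench transfer. Sequence-confirmed regrowth establishes presence. Failure to regrow after concurrent control handling makes me suspect contamination and request an audit. I will retain the remaining entries as "source unresolved" and draw no transmission links from their similarity alone.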